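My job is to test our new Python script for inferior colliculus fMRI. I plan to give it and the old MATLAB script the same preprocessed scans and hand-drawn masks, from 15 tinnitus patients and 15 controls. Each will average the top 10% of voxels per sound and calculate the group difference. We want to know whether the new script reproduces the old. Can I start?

This is a group contrast under just one definition of a small region. Such estimates can look firmer than they are, because their uncertainty omits the choice of definition. In NMR, a binding order based on one proton can flip when a different proton is followed. Here, a patient excess found with hand masks could disappear with a template and fixed voxels, and the mask can affect patients more than controls.

That may well be true of these scans. But it could mislead me only if I drew a conclusion about tinnitus, and I'm asking whether two programs do the same arithmetic. Whatever the masks contribute goes identically into both. A faithful script must reproduce even a fragile difference, and a mismatch points to the code.

So I'll start with the existing masks, and check that the selected voxels match and that the amplitudes and group difference agree to rounding error.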